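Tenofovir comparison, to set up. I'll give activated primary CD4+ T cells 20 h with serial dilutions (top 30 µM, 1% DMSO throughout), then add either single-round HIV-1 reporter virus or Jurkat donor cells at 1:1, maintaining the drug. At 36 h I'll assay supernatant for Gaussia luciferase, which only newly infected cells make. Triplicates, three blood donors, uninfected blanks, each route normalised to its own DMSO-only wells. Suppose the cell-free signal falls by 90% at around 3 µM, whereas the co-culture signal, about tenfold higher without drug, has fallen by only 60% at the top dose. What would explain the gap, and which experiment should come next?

I start with what tenofovir does: it gives each incoming genome some chance of failing reverse transcription. A cell receiving one genome is readily protected, while a cell receiving many through a contact with a donor has many chances to become infected. If output per cell saturates, the drug can remove most of those events with only a modest fall in luciferase. The tenfold higher untreated signal tells me that route and infectious dose are entangled here.

Could toxicity be posing as inhibition? It would have to remove most of the cell-free signal at 3 µM while leaving 40% of the co-culture signal at ten times that dose. Tenofovir is generally well tolerated by T cells at these concentrations over this period, and both arms share the same targets and DMSO. I don't think that explains the gap.

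I also wonder about infection among the Jurkat cells, which missed the 20 hours of loading that lets active tenofovir diphosphate accumulate. They would have to supply a signal about four times the entire untreated cell-free value to explain the residue. That seems less likely than transfer to the primary cells, but donor-only wells would measure it cheaply.

My likeliest reading is therefore that the co-culture delivers more infectious events per target, making tenofovir appear less effective without any change in its action on each genome. I would next titrate the donors down and the cell-free inoculum up, then repeat the drug curves at matched untreated signals, checking the percentage of infected targets and including donor-only wells. If the curves converge, overall dose explains the gap. If the co-culture remains less sensitive, that supports concentrated delivery at cell contacts, which I would confirm by measuring proviral copies per infected target.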